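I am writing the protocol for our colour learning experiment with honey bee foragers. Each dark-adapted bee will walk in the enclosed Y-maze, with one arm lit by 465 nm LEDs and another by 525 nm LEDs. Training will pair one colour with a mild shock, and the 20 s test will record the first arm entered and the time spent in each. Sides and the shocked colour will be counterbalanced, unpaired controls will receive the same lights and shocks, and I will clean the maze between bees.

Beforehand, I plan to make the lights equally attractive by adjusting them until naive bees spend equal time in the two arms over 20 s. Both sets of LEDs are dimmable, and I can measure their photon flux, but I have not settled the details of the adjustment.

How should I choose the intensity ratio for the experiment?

Equal photon flux will not necessarily look equal to a bee. Your two wavelengths excite her blue and green receptors differently, and those signals do not contribute equally to attraction. So you are right to match the lights by behaviour, and doing it in the same maze over the same 20 s matches the quantity you will later measure.

A favoured side or a scent trail could imitate a colour preference, but swapping sides and cleaning between bees deal with those, in calibration as in training. Light exposure and shock may also shift attraction away from the naive balance. Your unpaired controls will show that shift, and counterbalancing the shocked colour keeps it from passing as learning. First choices may not balance at exactly the same ratio as time does, but you will compare those with the controls too, so you do not need a second match.

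The detail that matters is how you find the balance. In 20 s a bee may enter one arm and simply stay there, so individual scores will be noisy. If you turn the dimmer until a small group happens to split evenly, you risk stopping on chance. Seeing preference move from one colour to the other across several settings locates the balance much better, and shows that the bees are responding to the lights at all.

Hold the green at a moderate level that gets bees walking reliably, and test about five blue to green photon flux ratios, say a quarter, a half, one, two and four, measured at the choice point. Use around fifteen to twenty fresh bees per ratio, dark-adapted as in the experiment, testing each once and interleaving the settings. Fit the share of arm time spent in blue against the logarithm of the ratio, extending the range if it does not cross one half. Take the crossing point as your ratio, write both absolute fluxes into the protocol, and keep them fixed for training and testing. I am confident that this will be close enough for your design, so go ahead.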